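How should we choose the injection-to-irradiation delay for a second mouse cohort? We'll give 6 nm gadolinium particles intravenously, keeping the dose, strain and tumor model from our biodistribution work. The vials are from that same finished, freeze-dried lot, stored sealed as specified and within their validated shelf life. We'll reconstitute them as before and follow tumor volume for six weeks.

Best answer: Most people would ask about aging, but your storage is within validated conditions.

The other thing to examine is that you would be reusing timing for particles right at the edge of what kidneys can pass. A slight upward shift in size there can keep material circulating for hours longer. Metal exchange or repeated ultrafiltration can produce a slower-clearing derivative, probably by depleting its smallest particles, even though routine light scattering looks the same. The old delay then comes too early.

However, something has to alter the population between the timing experiment and the treatment. Your vials hold the very lot whose clearance you measured, and nothing further will be done to it.

Use the delay your biodistribution work supports. Reconstitute, inject the same dose and irradiate on that schedule, without further sizing or another time course.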